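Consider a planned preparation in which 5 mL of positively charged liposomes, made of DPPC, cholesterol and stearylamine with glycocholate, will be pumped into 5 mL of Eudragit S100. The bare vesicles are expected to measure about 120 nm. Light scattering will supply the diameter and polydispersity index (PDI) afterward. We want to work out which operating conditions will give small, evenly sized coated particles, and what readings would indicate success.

Begin with what the instrument sees. A polymer layer enlarges each vesicle modestly, whereas clusters are larger and scatter disproportionately, pulling up the mean diameter and usually the PDI. Both can carry a negative surface, so zeta potential confirms coating without ranking the preparations.

Next, addition time equals volume divided by rate. Our 5 mL takes 1000 seconds at 5 µL/s, 100 seconds at 50 µL/s and 20 seconds at 250 µL/s. If we assume that early arrivals turn negative and capture later, positive ones, a sufficiently short addition should limit clustering. That step is an assumption, and better mixing could account for the benefit instead.

The outcome is known either way. The two slower rates give similar size and PDI, while the fastest lowers both, by a margin that this reasoning cannot predict. Comparing only slow settings would therefore lead us to the wrong conclusion. The procedure follows.

1. Measure bare size, PDI and zeta potential, since success is judged against them.
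2. Dissolve S100 at 2.5 mg/mL in 100 mM phosphate at pH 8, and stir 5 mL on ice at 1000 rpm. Incoming vesicles will then meet excess polymer immediately.
3. Deliver the liposomes, at 5 mM lipid, in 20 seconds, and continue stirring for 30 minutes.
4. Measure again. Growth by about a third gives a target of 120 × 4/3, or roughly 160 nm, with PDI a little over 0.1. Electron microscopy can still uncover clusters at that PDI.
5. Should aggregation remain, keep stirring fast and dilute the liposomes. Raising stearylamine also helps, as far as a 7:3:3 molar ratio of DPPC, cholesterol and stearylamine.
6. If necessary, then bracket the polymer concentration in both directions. More is not invariably better, but 0.25 mg/mL S100 is low enough to give visible clumps.

We therefore set the pump to 250 µL/s.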